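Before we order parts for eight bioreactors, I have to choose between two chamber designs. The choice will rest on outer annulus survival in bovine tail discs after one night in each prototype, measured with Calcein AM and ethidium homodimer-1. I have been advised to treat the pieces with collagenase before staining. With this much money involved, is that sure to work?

Yes, you can rely on it in overnight-cultured bovine discs, though individual readings vary. Expect healthy outer annulus to score roughly 90% after digestion. Without it, most living cells stay unstained while damaged ones turn red, so even an excellent chamber would look lethal.

Put 3–5 mm pieces in 1 mg/mL Collagenase P, in serum-free high-glucose DMEM, for one hour at 37°C, then stain. Take fresh live and killed controls from every sampled region through the same steps. Order the design whose discs come closest to the fresh controls.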